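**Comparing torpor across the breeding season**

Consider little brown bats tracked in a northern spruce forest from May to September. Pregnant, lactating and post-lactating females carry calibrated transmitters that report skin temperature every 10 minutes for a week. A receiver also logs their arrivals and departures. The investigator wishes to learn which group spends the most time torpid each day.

The answer depends on how normal temperature is defined. Post-lactating females may remain cold for days and even depart with cool skin. Both modal and pre-emergence temperatures can therefore set the threshold too low, concealing more torpor in this group than in others.

Instead, use each animal's entire valid record:

Cutoff = 80th percentile − 3°C.

A percentile of 34.5°C thus gives 31.5°C. At least two consecutive lower readings constitute a bout. Sum bout minutes from final return to emergence, or over the calendar day if no flight occurs, omitting days with more than 60 minutes missing.

Before comparing groups, plot every trace with its percentile and cutoff. The percentile must lie among truly warm readings, which requires these to exceed roughly a fifth of the record. Cutoffs below about 30°C or unscored cold spells indicate failure. Retain such animals, but present their durations as lower bounds.

These constants are unvalidated conventions. Test whether conclusions survive a higher percentile, different margins and removal of doubtful animals, and whether daily minimum temperatures agree.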